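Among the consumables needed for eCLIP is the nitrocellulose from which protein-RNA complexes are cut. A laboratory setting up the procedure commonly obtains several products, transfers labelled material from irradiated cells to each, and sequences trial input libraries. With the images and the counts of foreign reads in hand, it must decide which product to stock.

Add a non-crosslinked sample before choosing. Products differ in how much free sample RNA they retain, so the brightest may mislead and the least contaminated may retain most. On each candidate, image immunoprecipitates from equal amounts of crosslinked and non-crosslinked cells without saturation. Within the excision region, background-subtracted non-crosslinked signal divided by crosslinked signal estimates the UV-independent fraction. Expect around a tenth, sometimes double that or more, although evidence covers few products. Retention seldom changes enrichment over input much. Before rejecting a candidate, check whether libraries differ more between membranes than between replicates.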